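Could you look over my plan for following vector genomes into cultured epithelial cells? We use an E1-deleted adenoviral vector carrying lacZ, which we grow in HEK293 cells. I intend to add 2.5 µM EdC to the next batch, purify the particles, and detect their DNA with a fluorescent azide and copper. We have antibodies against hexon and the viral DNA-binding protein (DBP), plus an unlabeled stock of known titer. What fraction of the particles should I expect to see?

Probably almost none. The vector replicates in HEK293 cells, but EdC does not usefully label its DNA there. Switch to 5-vinyl-2′-deoxyuridine (VdU) and detect it with acridine orange–6-methyl-tetrazine (AO-6MT). This probe intercalates into DNA, which greatly speeds the reaction, so an ordinary tetrazine dye is no substitute.

Start with infected HEK293 coverslips, giving VdU at doses up to 50 µM from 16 to 20 hours after infection. Fix in 3% paraformaldehyde for 15 minutes, quench in 25 mM ammonium chloride for 10, and permeabilize in 0.5% Triton X-100 for 5. Immunostain DBP in far-red, then apply fresh 50 µM AO-6MT in PBS for 4 hours at 37°C. Signal should overlap DBP and exceed that of infected, probed cells without VdU. Compare infectious yield with unlabeled cultures too.

For the batch, leave VdU on from 4 hours until harvest. Bind purified particles to polylysine coverslips, fix, quench, and stain with hexon antibody and AO-6MT. Your fraction is probe-positive hexon spots divided by all hexon spots, with your identically stained unlabeled stock setting the threshold.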